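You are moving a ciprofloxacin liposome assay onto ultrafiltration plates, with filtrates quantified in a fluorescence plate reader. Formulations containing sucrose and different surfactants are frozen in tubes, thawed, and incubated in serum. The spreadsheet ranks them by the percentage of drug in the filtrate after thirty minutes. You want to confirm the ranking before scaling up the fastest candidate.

**Inspect the source tubes.** A filtrate reading cannot tell you whether the liposomes stayed dispersed. Discard anything showing deposits or increasing cloudiness within thirty minutes of thawing. Expect agglomerates with polysorbate 80 even when sucrose is present, and remake those samples with polysorbate 20 or Brij 30, using 12.5 mg/mL drug and 90 mg/mL sucrose.

**Add a time-zero plate.** The two compatible surfactants mostly increase the drug already free after thawing, so a single endpoint largely ranks burst size. Convert the zero- and thirty-minute signals to percent free drug, R0 and R30. List R0 separately, and rank speed by 100 × (R30 − R0)/(100 − R0).

**Reserve wells for controls.** Include never-frozen liposomes and liposomes frozen without surfactant. Corrected release near half the never-frozen value is normal, with or without a compatible surfactant. Freezing turns entrapped drug into crystals, reducing the dissolved pool that drives efflux.

**Verify before scaling up.** Support for this pattern is narrow, so repeat the freeze test with your own lipids and any substitute surfactant.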